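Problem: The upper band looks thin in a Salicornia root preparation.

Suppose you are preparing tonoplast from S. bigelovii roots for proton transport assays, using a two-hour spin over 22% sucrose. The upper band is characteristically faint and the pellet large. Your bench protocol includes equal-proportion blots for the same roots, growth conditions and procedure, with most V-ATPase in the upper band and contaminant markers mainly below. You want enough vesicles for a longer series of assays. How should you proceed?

Diagnosis: The 22% step is suitable for this preparation. A faint band can contain most of the tonoplast, because tonoplast is only one part of the microsomal membrane.

A light cut becomes risky with S. bigelovii shoots on overnight sucrose gradients. Their tonoplast bands at an estimated 1.12 g/mL, or 26–31% sucrose, which is denser than a 22% step. For that material, the answer is to run a continuous gradient and pool the fractions at the V-ATPase peak.

Your blots already settle the matter for these roots. Because they compare equal proportions, they show where most of the tonoplast goes, and they also show that the contaminants largely go elsewhere. They cover the material and procedure you will be using.

Procedure:

1. Estimate the vesicle protein needed for the whole series, and use your normal yield to work out how much root tissue to harvest.
2. Homogenize the roots cold in the usual buffer, keeping the same ratio of tissue to buffer.
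3. Clear the debris and pellet the microsomes at 100,000 × g.
4. Resuspend them gently and layer them over 22% sucrose. Use additional tubes for the extra material so that the load per tube stays the same.
5. Spin for two hours with the established rotor, speed and temperature.
6. Lift off the upper band from each tube, taking as little of the underlying layer as you can.
7. Dilute and pellet the collected membranes. Do not wash them with carbonate or urea, because the vesicles must remain sealed and active.
8. Resuspend the combined upper-band membranes in transport buffer, measure their protein content and go ahead with the assays.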